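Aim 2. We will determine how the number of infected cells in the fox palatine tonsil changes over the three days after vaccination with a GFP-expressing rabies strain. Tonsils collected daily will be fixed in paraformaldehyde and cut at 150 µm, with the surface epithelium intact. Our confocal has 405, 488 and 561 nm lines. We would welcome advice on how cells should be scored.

Review. Because this aim compares days, the scoring rule must catch an infected cell equally well on each of them. Products of the same process can accumulate and decay at different rates, and a census based on a transient one confuses its lifetime with the fate of the cells.

The tempting choice here is the built-in GFP. Although it coincides with nucleoprotein (N) in this tissue on day 1, N then accumulates, and some heavily stained cells show no fluorescence from the reporter. Faster loss of soluble GFP is the likely reason. Scoring green cells, or insisting on both markers, would shortchange days 2 and 3 and could manufacture a clearance phase.

I would write into the aim that cytoplasmic N defines an infected cell, with GFP recorded as a secondary property. Use rabbit anti-N, Alexa 568 and Hoechst, find foci in tiled N overviews, and acquire the three channels sequentially. Set the cutoff from unvaccinated and secondary-only controls. For each animal, add double-positive and N-only cells and divide by all the volume surveyed, including regions without foci.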